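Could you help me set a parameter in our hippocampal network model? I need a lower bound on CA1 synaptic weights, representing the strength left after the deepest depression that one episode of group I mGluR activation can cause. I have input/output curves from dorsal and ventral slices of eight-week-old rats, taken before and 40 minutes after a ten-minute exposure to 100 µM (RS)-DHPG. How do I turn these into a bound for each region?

Your 100 µM exposure stands out, because it lies near the EC50 for LTD, roughly 120 µM in dorsal slices and 70 µM in ventral ones. Bounds derived from it would allow only about half the available weakening and distort the regional contrast.

Collect the rest of the curve first. Keeping your cutting method and timing, treat separate slices with vehicle, 10, 30, 100, 300 and 1,000 µM, plus 3 mM dorsally. Prepare high concentrations freshly in saline and check their pH.

Express LTD as the percentage decrease in the gradient relating EPSP slope to fibre volley amplitude. Fit each region with LTD = maximum × C^h / (EC50^h + C^h), where C is concentration and h varies freely. Your bound is the starting weight × (1 − maximum / 100).

Accept it only if the highest two concentrations match, the plateau is well constrained, volleys remain stable, and combined mGlu1 and mGlu5 antagonists prevent the effect. My EC50 figures are tentative, so run the model across your own maximum's confidence interval. Repeated episodes would need their own measurements.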